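Staining for smooth muscle actin is meant to count activated fibroblasts in a damaged heart. It works in mammals. Yet when a drug stalls regeneration in surgically injured zebrafish hearts, the additional stained cells carry no fibroblast reporter, and the count is assigned to the wrong population. Moving any identifier into a new species reopens the question of what else it selects.

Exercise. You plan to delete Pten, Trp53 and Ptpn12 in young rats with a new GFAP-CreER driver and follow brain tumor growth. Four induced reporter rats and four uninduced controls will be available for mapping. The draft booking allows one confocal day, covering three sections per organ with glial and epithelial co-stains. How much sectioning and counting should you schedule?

Solution. The promoter, like the actin stain, is being trusted on a reputation earned elsewhere, so it may include lineages that your panel cannot name. The draft would then make the driver look cleaner than it is. Unlike a miscounted heart cell, a single wrongly targeted cell can grow into a tumor, so sampling must be deep enough to catch rarities.

Mice suggest where to look. One GFAP-CreER line recombines in a small minority of skin endothelial cells. That causes no skin vascular lesions after Pten/Trp53 loss, but angiosarcoma in almost all animals when Ptpn12 goes too. Whether your rat driver reaches endothelium is unknown.

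Add CD31 in every tissue, and budget most time for skin from the head, extremities and perianal region. Select vessels by CD31, then score reporter. Zero positives among N cells gives a 95% upper bound near 3/N, so excluding 0.1% takes about 3,000 endothelial cells. If a section holds 50, schedule 60 sections per site. Since labeling can cluster, take 15 well-spaced sections from each induced rat, and examine the controls alongside.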